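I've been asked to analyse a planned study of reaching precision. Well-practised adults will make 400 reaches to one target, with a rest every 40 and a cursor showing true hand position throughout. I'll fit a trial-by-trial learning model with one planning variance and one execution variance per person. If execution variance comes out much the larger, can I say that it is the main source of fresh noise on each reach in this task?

Fatigue is the obvious objection, but the frequent rests cover that. What catches my eye is that I'm declaring two quantities steady, and a false declaration would warp the fitted values. During adaptation to a rotation, the fast learning state becomes large and its planning noise seems to grow with it. A constant-noise fit then credits execution with too much and planning with too little.

For that to happen, something has to drive the fast state well away from zero. Here the cursor is truthful and the task familiar, so there is no early learning phase, only small corrections around a stable aim. This is the stationary setting that constant-variance models are built for.

I'll run the ordinary fit and report both variances with their intervals. If execution is clearly larger, I can draw the proposed conclusion for practised, unperturbed reaching.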